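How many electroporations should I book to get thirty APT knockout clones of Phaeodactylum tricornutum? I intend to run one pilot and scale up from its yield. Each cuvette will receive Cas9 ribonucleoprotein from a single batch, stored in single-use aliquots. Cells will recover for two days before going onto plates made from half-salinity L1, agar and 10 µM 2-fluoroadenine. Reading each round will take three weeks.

Declining Cas9 activity often upsets such forecasts, but your single-use aliquots should prevent it.

Before multiplying, ask what the pilot's yield includes. It reflects how well the medium recovers fresh mutants as well as how many you make, and any avoidable loss is carried into the whole schedule. Your plates omit adenine, so you would book more cuvettes than you need.

Add 5 µg/ml adenine to the 10 µM 2-fluoroadenine agar. For reasons still unknown, it gives substantially more knockouts while keeping unedited cells suppressed, despite its toxicity to the wild type and the mutants' missing salvage enzyme. I can't promise a particular multiple, so split the pilot equally between plates with and without it, and include guide-free controls. Double the confirmed knockout count from the supplemented half to estimate yield per cuvette. Divide thirty by that number, allow a margin, and use adenine plates throughout.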